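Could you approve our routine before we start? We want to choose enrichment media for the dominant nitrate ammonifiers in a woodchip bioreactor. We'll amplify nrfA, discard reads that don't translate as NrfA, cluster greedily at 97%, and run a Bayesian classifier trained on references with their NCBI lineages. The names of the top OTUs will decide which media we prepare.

Off-target products would be the usual worry, but your translation filter deals with those. I would pause over labelling a gene by its owners when the two have different family trees. Near-identical sequences then bear unrelated names, which probably splits the classifier's votes until no name has enough support.

A single nrfA clade can span several phyla, so many OTUs may come back as just Bacteria. You could mistake relatives of cultured strains for novelties and overlook useful media.

Change the references first. Assign each gene copy to a published clade using a protein tree, and prefix every rank, as in `CladeX_Bacteria;CladeX_Phylum;` down to genus. Votes can then gather on a clade even when the phylum is doubtful. Use OptiClust at 97%, because greedy clustering can absorb distinct sequences and coarsen names further. Report the clade with the deepest supported taxon, and confirm your top OTUs on the tree before choosing media from their cultured neighbours.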